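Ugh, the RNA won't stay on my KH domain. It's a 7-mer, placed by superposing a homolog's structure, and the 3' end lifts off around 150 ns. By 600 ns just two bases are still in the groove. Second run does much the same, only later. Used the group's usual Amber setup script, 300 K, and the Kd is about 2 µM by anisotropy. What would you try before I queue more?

I'd suspect the starting pose first, then the force field. A 2 µM complex should usually last well beyond 600 ns, although KH domains grip only about four bases, so fraying outside that core is normal.

- The register or contacts may be wrong. Check that your recognition motif occupies the homolog's core positions, with the backbone against the GXXG loop and base edges meeting the right partners. Rebuild with the register shifted one base each way if it's ambiguous. Restrain the conserved hydrogen bonds for 20 to 50 ns, then release gradually.
- The script may load dated parameters or unsuitable water. OPC can loosen a protein-RNA interface, though how widely is uncertain, so compare ff14SB/OL3 in SPC/E with ff19SB/OL3 in OPC, using matching ions at your assay's salt concentration. Avoid polarizable O3P water, which can disorganize the protein.
- Your construct may be too short. Compare it with the anisotropy protein and RNA, since flanking helices, extra nucleotides and even the dye can add affinity.

To tell these apart, plot each core contact in your existing runs. Contacts that never form, or break as restraints come off, implicate the pose. Good contacts that slowly give way to water or RNA self-stacking suggest the force field or water model.

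Then test three 300 to 500 ns replicas per candidate, with the homolog's own complex as a control, and extend the survivors. Keep tracking the contacts, since they can fail later. If the homolog also peels in both waters, use a mild HBfix (about 1 to 2 kcal/mol per native hydrogen bond) and report it.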